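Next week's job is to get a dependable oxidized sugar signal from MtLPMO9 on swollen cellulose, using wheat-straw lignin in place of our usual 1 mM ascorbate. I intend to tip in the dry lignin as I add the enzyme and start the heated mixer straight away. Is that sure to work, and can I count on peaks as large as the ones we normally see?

Calling smaller peaks a failure would be my mistake, since isolated lignin should give less than ascorbate on this cellulose. I do expect product. My order of addition avoids the yield lost when these solids spend 24 hours together at 50 °C before enzyme arrives, but it promises no particular peak size.

Findings on that loss vary between labs, so I'd check any future advance mixing against this assembly, using triplicates, no-enzyme blanks and equal reaction times. Next week, dry lignin and enzyme go in together as planned.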